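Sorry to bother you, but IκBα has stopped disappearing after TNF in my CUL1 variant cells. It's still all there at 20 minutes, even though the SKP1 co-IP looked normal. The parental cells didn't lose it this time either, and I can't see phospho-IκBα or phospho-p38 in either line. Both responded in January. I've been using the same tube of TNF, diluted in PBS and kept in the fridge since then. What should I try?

Your TNF has most likely gone off. Dilute TNF in plain PBS sticks to the tube and loses activity in the fridge. The parental cells failed too, and both phosphorylation signals are missing, which puts the problem upstream of CUL1.

- Reconstitute a fresh vial according to the datasheet, include 0.1% BSA as carrier, and freeze single-use aliquots at −80 °C, ideally at 10 µg/mL or more.
- Compare old and fresh TNF on parental cells at 10 to 20 ng/mL, harvesting at 0, 5, 10, 20 and 30 minutes.
- Lyse with fresh phosphatase inhibitors. Expect phospho-IκBα at about 5 minutes, phospho-p38 at 5 to 15, and most IκBα gone by 20.

If fresh TNF also fails, try IL-1β at 10 ng/mL, provided your cells normally respond to it. A response points to a problem with the TNF receptor pathway. If neither works, thaw early-passage cells and test for mycoplasma.

Once the parental cells respond, repeat the comparison, since this run tells you nothing about the variant. A real CUL1 defect should give normal p38 activation while phospho-IκBα accumulates and total IκBα persists. That could happen despite a normal SKP1 co-IP, because binding doesn't establish ligase activity.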